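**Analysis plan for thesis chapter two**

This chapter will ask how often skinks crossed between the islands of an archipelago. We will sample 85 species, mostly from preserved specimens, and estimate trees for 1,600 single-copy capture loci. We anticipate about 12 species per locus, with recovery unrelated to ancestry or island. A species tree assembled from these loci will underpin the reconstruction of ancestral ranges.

With scattered absences averaging 86%, we will infer the phylogeny three times from the original gene trees, using Asteroid, unweighted ASTER and ASTRAL-III. We will not default to hybrid weighted ASTRAL, whose lead over ASTRAL-III in simulations at 20–60% random absence becomes a small, unexplained deficit at 80%. Nor will ASTRAL-III stand alone, as it can become unreliable when loci are extremely sparse. If the three trees agree, range reconstruction will use that topology. Clades that stay in dispute, and any island crossings resting on them, will be reported as uncertain.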